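One laboratory strain of group B Streptococcus accepts foreign DNA with remarkable ease. It lacks a defence system that most of its lineage possesses. Because that system also methylates the cell's own DNA and boosts the gene nanR, the convenient strain gives a misleadingly low picture of typical expression.

Mice engineered with human antibody receptors also depart from expectation. For unknown reasons, untreated animals can hold fewer tuberculosis bacteria than ordinary mice at two weeks, catching up by four. The two cases share a pattern, in which a stock picked for one property is presumed ordinary in others.

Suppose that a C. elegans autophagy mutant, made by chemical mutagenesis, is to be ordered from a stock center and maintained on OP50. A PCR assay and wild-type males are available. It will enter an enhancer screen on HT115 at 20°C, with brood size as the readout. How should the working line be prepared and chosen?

This stock too was picked for one property, and its other traits will pass for consequences of that one. A second mutation would correspond to the missing defence system, and brood size on HT115 to the unmeasured mouse baseline. Small broods could be blamed on autophagy. Unlike the unexplained mouse difference, however, a second mutation can be deliberately crossed away.

Selection must take place on the assay food, because a background mutation, such as one in the copper importer chca-1, can be nearly silent on OP50 and severe on HT115 without RNAi. Outcross, establish several homozygous lines, and obtain an independent null. Plate bleached eggs of these and wild type on both foods, since 1% OP50 carried over can mask the defect. Time development to mid-L4 in three replicates of over 50 animals, and keep a line that matches the independent allele on pure empty-vector HT115.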